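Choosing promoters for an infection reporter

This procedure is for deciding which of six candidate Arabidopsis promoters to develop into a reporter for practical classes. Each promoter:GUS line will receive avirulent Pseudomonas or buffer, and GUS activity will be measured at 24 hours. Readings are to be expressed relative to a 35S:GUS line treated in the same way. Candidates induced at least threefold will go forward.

1. Test the reference before dividing by it. Pseudomonas infiltration can leave a 35S transgene's output reduced, unaltered or raised by the next day. The outcome is inconsistent across laboratories, so published behaviour cannot vouch for our line.

2. Infiltrate the reference and wild type with bacteria or buffer, using a minimum of three plants per group. Harvest at 14 to 20 hours and at 24 hours, to cover early infection and the readout.

3. Express activity per unit of total protein and subtract the matching wild-type background. This is enough for a reporter. Claiming overexpression of a plant gene would require an assay that also detects the native product, and a clear excess over infected wild type.

4. Calculate r = infected reference activity / mock reference activity. Normalising to the reference divides every fold induction by r. A reference that halves would make twofold induction look fourfold, while one that rises could hide a good candidate.

5. If r stays near one, keep the reference for these conditions only. Otherwise, apply the threefold cutoff to each candidate's activity per total protein.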